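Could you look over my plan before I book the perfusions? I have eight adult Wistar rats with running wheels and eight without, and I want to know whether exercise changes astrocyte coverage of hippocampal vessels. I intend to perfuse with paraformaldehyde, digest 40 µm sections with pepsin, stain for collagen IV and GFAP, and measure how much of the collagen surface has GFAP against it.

Add an independent vessel label and build your surface from it alone. In perfusion-fixed rat brain, heavily GFAP-wrapped segments often stain poorly for collagen IV despite pepsin, so your plan would probably underestimate coverage, perhaps unequally between groups.

Pilot a cold-perfused fluorescent dextran–acrylamide cast, checking that it runs unbroken through GFAP sleeves and that GFAP matches conventionally fixed controls. Its support is slim and comes from mice, where tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP-positive area. Then measure coverage with and without the collagen-negative segments to gauge the bias.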